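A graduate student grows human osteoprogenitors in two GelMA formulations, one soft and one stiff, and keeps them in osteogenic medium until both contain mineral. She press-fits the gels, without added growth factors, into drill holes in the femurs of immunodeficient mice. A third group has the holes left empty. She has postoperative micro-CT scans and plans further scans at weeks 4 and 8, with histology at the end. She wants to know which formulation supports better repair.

Question 1. When would a late endpoint be a poor choice for a gel mineralized in culture?

Answer. It is risky when the gel sits under the skin without an osteoinductive factor such as BMP-2. Limited evidence suggests that mineral there remains visible for about three weeks and can resorb after about five, leaving no target.

Question 2. Does that concern require her to harvest sooner?

Answer. It does not, because her gels sit in bone. The injured femur supplies bone-forming cells and repair signals, and her outcome is healing of the hole. The subcutaneous window does not apply, so she should keep weeks 4 and 8.

Question 3. How should she compare the formulations?

Answer. She should align each later scan with its postoperative scan, define the original hole as the region of interest, and apply one phantom-calibrated threshold. She then divides mineralized volume by region volume and compares the groups, allowing for baseline mineral. The empty holes show spontaneous healing, and histology distinguishes new bone from leftover mineralized gel.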